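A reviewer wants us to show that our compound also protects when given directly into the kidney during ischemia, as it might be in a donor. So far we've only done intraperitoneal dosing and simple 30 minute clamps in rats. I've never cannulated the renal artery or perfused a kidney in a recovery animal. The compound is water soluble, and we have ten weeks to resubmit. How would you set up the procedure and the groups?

I'd deliver it through a briefly isolated segment of aorta, which avoids cannulating the tiny renal artery. Keep your 30 minutes of warm ischemia, since the reviewer is asking about route and cooling would change the injury you're treating.

Under isoflurane at 37°C, with your usual analgesia, remove the right kidney and expose the aorta around the left renal artery. Control the lumbar, adrenal and gonadal branches as needed. Clamp the aorta above and below the renal origin, sparing the superior mesenteric artery, and insert a bent 30G needle on fine tubing. Slowly inject about 0.5 mL of warm, bubble-free solution in heparinized saline (10 U/mL). As the kidney blanches, clamp the pedicle to trap the compound. Close the puncture with a 10-0 stitch and release the aorta, ideally within ten minutes. Time ischemia from the first aortic clamp.

Randomize to sham, clamp only, intra-arterial vehicle, intra-arterial compound, and intra-arterial vehicle plus your usual intraperitoneal dose as a positive control. Allow about ten per injured group, adjusted to your existing variance, and five shams. Start near ten times the effective cell culture concentration, or your measured peak plasma level, and check pH, osmolality and tolerability. Measure creatinine at baseline, 24, 48 and 72 hours, then score histology blind.

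Spend three weeks on approval and practice, using dye in five or six terminal rats to confirm even filling. Pilot recovery in week four, comparing vehicle with clamping alone before changing the ischemia time. Replacing blood with cold saline can worsen injury, though this may not hold in every lab or for a small warm bolus. If vehicle adds much injury, try a buffered one, and go to 40 minutes only if injury is too mild. Run the study in weeks five to seven, leaving three for analysis and writing. Submit the amendment now and ask a transplant microsurgeon for a day's help.

Some compound will enter the circulation on reperfusion, so add the same dose intravenously if you want to claim local action. If the reviewer specifically wants cold preservation, you'll need a larger flush with a preservation solution such as HTK at 4°C, drained through a renal venotomy, which justifies requesting an extension.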